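How would I know if my way of watching had changed the event? Nematodes lacking lin-42 make adult skin ridges too early, yet certain multicopy fluorescent markers almost abolish the defect, possibly because their promoters mop up a necessary factor. Marked normal worms give no hint of this, and another marker of the same tissue leaves the defect intact.

In zebrafish embryos, tricaine given to prevent movement during mild heating silences the response of an hspb11 reporter, which probably depends on muscle activity. The mechanisms differ, but each time a convenience for the observer acts on the biology.

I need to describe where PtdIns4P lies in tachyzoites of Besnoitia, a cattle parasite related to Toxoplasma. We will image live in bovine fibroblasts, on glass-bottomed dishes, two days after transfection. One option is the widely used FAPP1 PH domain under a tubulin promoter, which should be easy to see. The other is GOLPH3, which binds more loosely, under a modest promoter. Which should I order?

Either way, my map comes entirely from cells with a reporter attached to an active component. The more of that component it occupies, the likelier the cell is to behave differently. Abundant FAPP1 would be my multicopy marker, and granule formation the process at risk. I could end up describing a compartment of my own making. Tricaine can be postponed until readout, but these probes are present throughout, so the worm remedy of changing markers suits me better.

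In Toxoplasma, strongly expressed FAPP1 or P4M often generates a Golgi-like apical spot, actually a cluster of undersized vesicles containing dense granule cargo. Lipid sequestration is the probable cause, and the parasites grow normally. I can only suspect this in Besnoitia. I'll order GOLPH3, bin cells by brightness, and compare a dense granule stain with probe-free parasites, since even this probe can cause clusters at very high levels. Only bins with matching granule patterns will go into the map.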